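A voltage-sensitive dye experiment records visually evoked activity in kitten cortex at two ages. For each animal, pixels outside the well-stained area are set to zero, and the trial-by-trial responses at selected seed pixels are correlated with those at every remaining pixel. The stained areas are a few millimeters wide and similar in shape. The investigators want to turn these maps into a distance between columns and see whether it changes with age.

Begin with what a pixel records. Its response is the sum of a field-wide signal, a possible columnar signal and noise. If these are independent, with variances G, P and N, the correlation map away from the seed is approximately

C(x) = M(x)[c + a p(x)].

Here M is 1 inside the stained area and 0 outside, p is the correlation pattern of the columns, c = G/(G + P + N), and a = P/(G + P + N).

Spacing is usually taken as the wavelength that maximizes the magnitude of a wavelet transform W. Because the transform is linear,

W[C] = c W[M] + a W[Mp].

Now remove the columns by setting a = 0. A wavelet gives essentially no response to an endless constant, but it does respond where it overlaps an edge, so c W[M] remains. The search still finds a maximum. Since c only scales the response, the winning wavelength depends on the mask and the fit settings. Similar masks will therefore give similar "spacings" without any columns.

This case supplies the null, and the procedure follows from it.

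1. Fit each broadly filtered map with Morlet wavelets (k = 7, 24 orientations, 0.005 mm steps bracketing the expected spacing). Average the best local wavelengths to obtain L for each animal.
2. Fit that animal's constant map, cM, identically to obtain L₀. If mean subtraction would erase it, use a smooth, nonperiodic decay with matched noise.
3. Calculate d = L − L₀ for the n animals at each age.
4. Test the mean of d against zero. Report L, L₀ and the 95% interval, mean(d) ± t × SD(d)/√n, where t is the critical value for n − 1 degrees of freedom.
5. Compare spacing across ages only if both intervals exclude zero and both groups show repeating patches.

A failing group has no established spacing. It could still contain columns, since c may overwhelm a, or the true period may lie near L₀.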